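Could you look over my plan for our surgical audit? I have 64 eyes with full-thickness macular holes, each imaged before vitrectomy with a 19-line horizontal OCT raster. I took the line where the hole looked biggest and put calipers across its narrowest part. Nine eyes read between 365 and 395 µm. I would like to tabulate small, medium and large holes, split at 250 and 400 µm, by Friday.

Those nine are probably large. A hole's minimum linear diameter is the narrowest gap in its widest meridian, which lies off horizontal about three times in four. Rasters like yours therefore read low.

Add 45 to 50 µm for a rough estimate, and flag readings within about 40 µm below either cutoff as probably belonging above it. Tabulate raw value, scan mode and probable group together, since individual eyes vary widely and evidence for the offset is limited. Check it in any eyes that also have radial scans. Use raw values when comparing with trials that measured horizontally.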